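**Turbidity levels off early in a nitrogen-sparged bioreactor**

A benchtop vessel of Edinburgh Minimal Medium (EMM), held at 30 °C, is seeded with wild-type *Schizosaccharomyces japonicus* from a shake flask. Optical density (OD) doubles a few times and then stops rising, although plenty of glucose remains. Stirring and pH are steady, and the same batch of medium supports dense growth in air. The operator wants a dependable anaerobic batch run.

Test the medium and oxygen exclusion together. This yeast uses hopanoids in place of sterols and can grow anaerobically at about its aerobic rate in EMM at 37 °C. However, results in EMM differ between laboratories. The cause is unknown, so warming the vessel may not help. The initial doublings may simply reflect lipids made in air.

1. Prepare EMM and yeast extract with supplements (YES). Grow an aerobic overnight culture in each at 30 °C.
2. In an anaerobic chamber, transfer each into the same medium, purged of oxygen, and grow to the end of exponential phase. This dilutes carried-over sterols and unsaturated fatty acids. Record any preculture that stalls.
3. Use these precultures to seed pilot runs at your intended temperature, keeping air out during transfer. Run aerobic cultures of both media too. Anaerobic YES is the positive control.
4. Treat *S. pombe* likewise as a negative control. A few divisions are expected, but sustained growth suggests that oxygen is entering.
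5. Compare growth after the preculture. If aerobic EMM and anaerobic YES support growth but anaerobic EMM does not, the failure points to the medium under your conditions. If anaerobic EMM works, keep it.
6. Replace failing EMM with YES or the tested defined alternative. This is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Retain the supplements even for prototrophs. Neither medium needs ergosterol or Tween 80.
7. Measure lag, plateau and the exponential slope μ of ln(OD) against time before scheduling runs. Doubling time is ln(2)/μ, and a target within exponential phase takes lag + ln(target OD/starting OD)/μ. Confirm precise comparisons with cell counts, because anoxia changes cell dimensions.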